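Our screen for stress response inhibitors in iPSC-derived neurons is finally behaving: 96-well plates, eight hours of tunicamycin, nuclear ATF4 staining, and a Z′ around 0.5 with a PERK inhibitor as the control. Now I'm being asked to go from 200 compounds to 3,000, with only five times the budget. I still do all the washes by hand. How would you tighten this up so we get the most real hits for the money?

I'd move to 384-well plates, screen each compound once, and reserve a quarter of the budget for confirmation. You need a threefold saving per compound, and smaller wells cut cells and antibody by about that much or more. At 10 µM, with 16 wells each of tunicamycin alone and PERK inhibitor control, you need about eleven plates if you skip the outer ring.

Washing is the main risk. Borrow a plate washer if possible, or use a 16-channel electronic pipette on slow, always leaving 15 to 20 µL behind. Add concentrated fixative directly to the medium, and combine blocking with permeabilization and Hoechst with the secondary. First run two control plates and your original 200 compounds, looking for a Z′ near 0.5 and the same hits. If that fails, stay in 96-well format with half-area plates.

Include 500 nM ISRIB in that pilot. In neurons it can partly restore translation while barely lowering ATF4, so you could miss compounds that act like it. This may not hold in your cells, so check both ATF4 and puromycin incorporation. If only translation responds and you want that class, add a puromycin channel to the screen.

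Use one neuron batch, normalize within plates, and take compounds beyond three robust standard deviations, excluding those that reduce cell counts. Retest the best 60 or so in triplicate, then run dose responses from fresh powder.

Your most troublesome false hits will be general translation inhibitors, because ATF4 is so short-lived. Remove them with a puromycin incorporation assay, where real pathway inhibitors should restore synthesis. Then test survivors against arsenite to separate ER-specific compounds from those acting on the shared pathway.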